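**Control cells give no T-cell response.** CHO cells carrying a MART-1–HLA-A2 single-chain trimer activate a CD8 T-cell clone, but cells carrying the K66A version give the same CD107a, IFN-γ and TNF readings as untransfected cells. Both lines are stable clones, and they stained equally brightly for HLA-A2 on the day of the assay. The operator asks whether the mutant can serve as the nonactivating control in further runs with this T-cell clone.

Keep the K66A line. Trouble arises when this mutation is borrowed untested from work on other peptides, because it can leave residual recognition and can lower surface expression even with the peptide tethered. V152E is the better first choice in that situation. Here, however, the mutant has been tested with the very peptide and T cells in use, and all three responses are at background at high, matched density. Neither fault is present, so nothing needs rebuilding. Continue as planned, including untransfected cells and the routine HLA-A2 stain in each run.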